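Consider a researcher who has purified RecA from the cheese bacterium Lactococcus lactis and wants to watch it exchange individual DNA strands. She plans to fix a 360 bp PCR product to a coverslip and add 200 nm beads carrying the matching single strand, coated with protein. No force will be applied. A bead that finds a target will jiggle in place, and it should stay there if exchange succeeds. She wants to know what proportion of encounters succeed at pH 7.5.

The target should be redesigned first. Short, fully duplex DNA reacts in bulk, but in this assay even E. coli RecA gives almost no exchange at pH 7.5, and only about one stable tether per twenty encounters at pH 6.5. An active protein could therefore look dead. Single-stranded ends raise the yield to roughly 10–20%, probably by easing invasion.

1. Design a 360-nucleotide strand with a 5′ surface anchor, fully complementary to the invading strand.
2. Design a 284-nucleotide outgoing strand that covers its middle, leaving 38 nucleotides exposed at each end. The working range is 35–40.
3. Amplify the three strands separately, using nested primers for the outgoing one. In each PCR, use a 5′-phosphorylated primer for the unwanted strand, then digest that strand with lambda exonuclease.
4. Gel-purify the strands, anneal the anchored and outgoing strands, and gel-purify the hybrid before immobilizing it. Bare anchor strands could catch beads without exchange.
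5. Attach beads to the invading strand's 5′ end. Preform filaments with 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5.
6. Record for 15 minutes and wash. Divide the surviving tethers by all encounters longer than 200 ms to obtain the efficiency.
7. Count as products only tethers whose Brownian motion matches a full-duplex standard, typically about two-thirds.
8. Run controls without RecA, with heterologous DNA and with ADP, expecting a few percent at most. Confirm displacement separately by placing the bead on the outgoing strand and looking for release above control levels.
9. Calculate the fields needed as desired products / (encounters per field × efficiency × product fraction), starting with 0.15 and 0.65.

These expectations rest on limited evidence with E. coli RecA, so run that protein alongside and substitute your own pilot values. Because tails may allow initiation by RecA-assisted annealing, success does not show that the protein can start within intact duplex.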